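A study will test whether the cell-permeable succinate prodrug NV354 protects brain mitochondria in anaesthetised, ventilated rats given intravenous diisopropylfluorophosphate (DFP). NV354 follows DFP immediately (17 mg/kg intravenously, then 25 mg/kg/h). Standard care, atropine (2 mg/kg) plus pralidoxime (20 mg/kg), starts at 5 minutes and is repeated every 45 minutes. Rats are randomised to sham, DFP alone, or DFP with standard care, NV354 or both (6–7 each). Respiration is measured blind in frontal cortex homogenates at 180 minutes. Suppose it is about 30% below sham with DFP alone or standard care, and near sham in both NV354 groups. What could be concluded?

If this result were misleading despite sound controls, I would look first at whether the NV354 rats were equally poisoned. The drug arrives immediately after DFP, and neither randomisation nor blinding would reveal an effect on acetylcholinesterase inhibition. NV354 has ester and thioester groups, so an interaction with esterases is conceivable.

To explain near-complete protection, though, it would have to shield or reactivate a substantial share of the brain enzyme, or destroy DFP very quickly. DFP gets there first, enters the brain rapidly and binds covalently. NV354 is a readily hydrolysed prodrug with no oxime-like reactivating group, and weak, reversible competition would not undo inhibition already established. Its released thiol is also unlikely to scavenge DFP fast enough at physiological pH. I see little reason to prefer this explanation. Cortical cholinesterase activity would be a useful confirmation, but the comparison does not depend on it.

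I would next ask whether succinate carried into the homogenate could simply fuel the measurement. The infusion continues, but the succinate is being metabolised, and the tissue is diluted roughly a hundredfold or more in the chamber. Any remainder should be small beside the millimolar substrates normally supplied for respirometry, making it unlikely to erase a 30% deficit.

I would conclude that NV354, given immediately after DFP, preserves frontal cortical mitochondrial respiration at three hours in this model, with or without standard care, while standard care alone does not. The latter is plausible because pralidoxime enters the brain poorly and atropine blocks only muscarinic effects. The finding is consistent with metabolic support, although it does not prove that mechanism or establish benefit for delayed treatment, survival or neurological recovery.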